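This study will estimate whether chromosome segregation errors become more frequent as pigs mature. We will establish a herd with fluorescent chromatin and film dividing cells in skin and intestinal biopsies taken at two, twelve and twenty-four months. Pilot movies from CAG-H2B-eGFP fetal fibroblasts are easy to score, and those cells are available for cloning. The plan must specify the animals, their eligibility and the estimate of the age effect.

The age comparison requires pigs that stay healthy, so we will not clone the pilot cells. Strong CAG-H2B-eGFP expression can be followed by neurodegeneration requiring euthanasia at three to five months, despite normal cells and newborns. That could remove both later time points or leave a biased set of survivors.

1. We will insert a promoterless internal ribosome entry site and porcine H2B-eGFP into the ACTB 3′ untranslated region, retaining the actin coding sequence, stop codon and polyadenylation signal. The roughly halved brightness is sufficient for scoring chromosomes.
2. Colonies will qualify for cloning by two correct junctions, a retained wild-type allele and uniform nuclear fluorescence. Only heterozygous pigs will be enrolled.
3. Herd expansion will require normal gait in founders and offspring well beyond five months, and agreement between GFP and DAPI in frozen biopsies.
4. We will model errors per scored division by logistic regression on age and tissue, with a random intercept for pig.

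Excess fusion protein is only the probable cause, so gait checks will continue throughout. Affected animals will undergo brain, spinal cord and muscle examination, and all losses will be reported.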